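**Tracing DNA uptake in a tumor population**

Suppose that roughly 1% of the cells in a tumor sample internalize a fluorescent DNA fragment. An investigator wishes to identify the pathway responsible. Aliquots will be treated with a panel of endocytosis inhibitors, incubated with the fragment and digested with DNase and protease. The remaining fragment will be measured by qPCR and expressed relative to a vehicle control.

First establish that leakage is small beside normal uptake. Include an impermeant dye during DNA exposure, and use flow cytometry to compare the probe in dye-positive cells with and without drug. Where it is substantial, the first things to try are lower doses, different inhibitors or sorting intact cells.

Digestion alone is insufficient. Some inhibitors, differing among cell types, multiply the digested signal about 5- to 30-fold, which would mask even total inhibition. If signal or labeling rises with little leakage, strip and image dye-negative cells to locate the probe. Treat a large, unexplained rise as leaving the pathway untested.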